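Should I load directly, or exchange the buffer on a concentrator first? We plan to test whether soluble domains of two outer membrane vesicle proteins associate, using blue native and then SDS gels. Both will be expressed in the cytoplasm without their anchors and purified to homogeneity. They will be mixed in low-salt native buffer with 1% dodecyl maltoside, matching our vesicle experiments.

With any detergent-containing sample, I ask what else the detergent has dissolved, since material carried over from the source can survive centrifugation and blur a separation. Whole vesicle extracts can smear enough to hide partners, possibly through excess lipid. They can benefit from dilution in 0.5% dodecyl maltoside and reconcentration over a 100 kDa membrane.

That problem requires membrane material in the tube. Your domains are purified soluble proteins, so the detergent has no bilayer to dissolve, and their buffer already suits the gel. Load directly, adding Coomassie G-250 to about 0.25% just beforehand.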